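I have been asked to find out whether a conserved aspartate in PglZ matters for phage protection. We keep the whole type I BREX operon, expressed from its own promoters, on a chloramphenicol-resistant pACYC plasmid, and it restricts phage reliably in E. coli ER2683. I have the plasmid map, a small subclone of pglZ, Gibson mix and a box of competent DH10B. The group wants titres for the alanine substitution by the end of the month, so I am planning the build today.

My titres will come from the descendants of one transformant, and that cell has to live with the expressed operon before it can form a colony. If the active system harms it, I will mostly recover copies that happen to be broken. A harmless substitution could then look as though it abolishes defence.

So my biggest decision is which cells receive the assembly first. DH10B is convenient, but it can return BREX assemblies with inactivating mutations, and moving them later would repair nothing. I will use ER2683, which already maintains our active operon, even if I get fewer colonies. Without such a strain, I would first put a wild-type assembly into several hosts and compare their fractions of intact, active clones.

I will make the substitution in the pglZ subclone and verify it there. Then I will amplify the mutant gene, amplify the rest of the operon plasmid as two overlapping fragments, gel-purify all three and assemble them. The reaction goes straight into ER2683, followed by normal recovery and selection on 25 µg/mL chloramphenicol. I will build the wild type alongside it.

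Reading only my edit and the junctions would miss distant damage, so I need whole-plasmid sequences from several colonies. Verified stocks stay in ER2683.

If I keep seeing different inactivating changes, I should change hosts before picking more colonies. Damage in both builds would suggest the host, damage only in the mutant would suggest my substitution, and the same error every time would suggest a template or primer.

Finally, I will titre phage on the mutant, wild type, empty vector and a pglZ deletion, with at least three biological replicates. Fold protection is the empty-vector titre divided by the test titre.

The evidence for this host effect is narrow, and toxicity is only a plausible explanation. My wild-type build will check whether the route works here.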